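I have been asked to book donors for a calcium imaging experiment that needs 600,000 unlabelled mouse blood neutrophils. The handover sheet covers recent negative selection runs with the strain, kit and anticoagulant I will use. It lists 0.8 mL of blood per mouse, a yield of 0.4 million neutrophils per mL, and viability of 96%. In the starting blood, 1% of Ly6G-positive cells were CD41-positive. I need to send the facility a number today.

Before I rely on that yield, I should ask whether cells are being lost unnecessarily. Mouse neutrophils often have platelets bound to them, which lowers recovery by negative selection, probably because the aggregates get discarded. When that is happening, slow spins do not help, and depleting the donors' platelets before bleeding is worth a pilot.

It would show up as a sizeable share of neutrophils staining for the platelet marker CD41. Here the share is only 1%. It matters that this was measured in the starting blood, because a low figure after selection could simply mean that the kit had already removed the aggregates. These mice have almost none to lose, so depletion would add an injection and a bleeding risk for next to no gain.

I will use untreated donors and our normal protocol. Each should provide 0.8 mL × 0.4 million per mL, or 320,000 cells. Dividing 600,000 by 320,000 gives about 1.9, so I need two mice. The margin is narrow, so I will book two and ask for a third to be held in reserve.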